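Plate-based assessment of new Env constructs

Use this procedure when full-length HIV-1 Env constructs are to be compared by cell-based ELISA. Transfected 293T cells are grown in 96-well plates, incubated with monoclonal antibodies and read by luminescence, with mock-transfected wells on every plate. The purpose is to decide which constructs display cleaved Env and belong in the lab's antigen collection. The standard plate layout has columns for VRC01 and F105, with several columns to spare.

1. Retain constructs with weak VRC01 signals. By flow cytometry on transfected 293T cells, well-expressed JRCSF behaves as efficiently cleaved yet barely stains with VRC01, which neutralizes its pseudovirus. Near background, VRC01/F105 is uninformative.

2. Measure expression with 2G12 or PGT121, whichever epitope is present, because both bind outside the CD4 binding site.

3. Include cleaved JRFL for comparison, since these readouts come from cytometry and may differ on plates.

4. Judge PGT151 and F105 separately against expression. Strong PGT151 with weak F105 indirectly supports cleavage, so accept constructs showing both.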